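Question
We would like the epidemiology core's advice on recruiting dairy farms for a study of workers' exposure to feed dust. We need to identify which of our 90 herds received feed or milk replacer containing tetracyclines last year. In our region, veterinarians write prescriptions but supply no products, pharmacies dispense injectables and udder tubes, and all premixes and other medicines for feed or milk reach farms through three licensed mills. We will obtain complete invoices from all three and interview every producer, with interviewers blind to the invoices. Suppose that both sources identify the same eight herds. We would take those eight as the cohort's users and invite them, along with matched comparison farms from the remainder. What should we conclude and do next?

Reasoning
Sales records identify users when every route to the farm passes through the sellers you have checked, so let's see whether anything gets around these mills. The obvious candidate is tetracycline powder that a producer buys from a veterinarian or pharmacy and stirs into the calves' milk. In many places that would be missing from feed invoices, and the producer might not think of it as medicated feed either, so both sources could agree and both be wrong. But your veterinarians supply nothing, your pharmacies dispense injectables and udder tubes, and the mills handle all medicines for feed or milk as well as premixes. That powder would be on the invoices, and you will have complete ones from all three.

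What about purchase differing from use? A farm could have fed stock bought the year before, borrowed a neighbour's bag, or bought something and never opened it. Each of those should tend to produce a disagreement between invoice and interview, and you are supposing none across 90 herds. A producer who did not realize that a replacer was medicated would likewise show up as a mismatch. To miss a user, you would need both an absent invoice and a mistaken or concealed answer on the same farm. That is possible, but nothing here makes it likely.

Could the agreement have been manufactured by the interviews? The interviewers cannot steer people towards invoices they have not seen, and you are asking every producer, so the 82 negatives get the same scrutiny as the positives. Some of those farms may inject tetracyclines, but that does not make them users in feed or milk, which is the classification you need. And while eight farms will limit the precision of the dust study, that number gives no reason to doubt the list.

I would be confident in treating those eight as last year's users in this cohort. How much their workers actually inhale is for the study itself to establish. Go ahead and invite them, with matched comparison farms from the other 82.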